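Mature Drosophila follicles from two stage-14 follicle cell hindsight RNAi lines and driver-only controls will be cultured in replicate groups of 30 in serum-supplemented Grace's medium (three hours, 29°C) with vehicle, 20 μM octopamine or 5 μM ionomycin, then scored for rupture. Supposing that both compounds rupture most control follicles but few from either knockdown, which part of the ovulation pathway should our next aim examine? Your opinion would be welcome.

Octopamine acts through the Oamb receptor to raise follicle-cell calcium, which leads to Mmp2 activation, breakdown of the posterior wall and rupture. Ionomycin raises calcium directly. If the knockdowns lacked only the receptor or its coupling to calcium, ionomycin should have restored rupture, so its failure points to a later step.

One might ask whether serum binds enough ionomycin to make the bypass ineffective. Most control follicles rupture at the same dose in the same medium, however, so the dose is adequate. Agreement between two RNAi lines also makes an off-target explanation unlikely. The result leaves room for an additional receptor defect, but such a defect could not account for both failures.

The next aim should therefore examine the rupture machinery downstream of calcium, starting with Mmp2. Measure its expression in posterior follicle cells and its gelatinase activity after stimulation. Reduced protein would suggest that Hindsight is needed to supply the enzyme, whereas normal protein with little activity would direct you to its secretion, activation or inhibition.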